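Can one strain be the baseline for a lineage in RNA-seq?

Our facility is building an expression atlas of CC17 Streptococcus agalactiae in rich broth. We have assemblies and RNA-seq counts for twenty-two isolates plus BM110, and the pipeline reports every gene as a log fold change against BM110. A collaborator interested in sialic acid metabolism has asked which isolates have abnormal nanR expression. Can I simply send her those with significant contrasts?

Those contrasts all arise by subtracting the same BM110 log expression value, so a low baseline lifts every one. For nanR, BM110 is low. It lacks SagCOH1II, a restriction-modification system found in about 91% of CC17 isolates that prevents transformation and increases nanR transcription through upstream methylation. BM110 is consequently easy to engineer but resembles a deletion mutant for this transcript, despite the lineage's clonality. Expect around twenty of your isolates to lie above it simply by being typical.

Before sending anything, score the assemblies for intact system genes and the motif upstream of nanR. Confirm activity with an enzyme blocked by that methylation, which should leave carrier DNA uncut. Then model normalized counts by carrier status, using isolates as replicates, and keep a carrier and BM110 in every batch. Send her the estimated carriage effect and any isolates that stand out within their group.

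Few natural noncarriers have been examined, so check that yours cluster with BM110 and seek another cause otherwise. In rich broth, expect almost all other genes to be unaffected by this system.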